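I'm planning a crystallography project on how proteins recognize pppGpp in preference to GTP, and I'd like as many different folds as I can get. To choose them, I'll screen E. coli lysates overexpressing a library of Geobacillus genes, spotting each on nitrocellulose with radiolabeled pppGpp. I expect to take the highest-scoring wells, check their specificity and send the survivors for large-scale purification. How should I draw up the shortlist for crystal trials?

Draw it from two whole-library screens, one plain and one with 100 µM unlabeled GTP. A selective binder can just miss the plain cutoff yet score near the top with GTP, so your plan could lose a fold. Only one target is known to have benefited, whether through reduced background or variation between runs, and your library may differ. Within each plate and pass, keep wells whose fraction bound exceeds the mean by 2.5 standard deviations. Pool both lists, expect many hits to vanish with GTP, and prioritize those that persist or appear. Confirm binding with purified protein before setting up crystals.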